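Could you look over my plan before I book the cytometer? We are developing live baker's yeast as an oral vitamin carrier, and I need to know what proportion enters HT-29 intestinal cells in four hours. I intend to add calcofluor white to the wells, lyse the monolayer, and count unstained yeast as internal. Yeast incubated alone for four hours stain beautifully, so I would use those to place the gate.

Gating on yeast grown alone assumes that coculture leaves their staining unchanged, and your control cannot test that. Aspergillus conidia can stain poorly while still outside epithelial cells, greatly inflating apparent uptake. This is not established for your yeast, so book the confocal first and find out.

1. Prelabel all the yeast, and hold serum constant.
2. Fix wells shortly after addition and at four hours. Mark host membranes with 5 µg/mL fluorescent wheat germ agglutinin for 30 minutes. It also binds yeast bud scars, so follow the host outline carefully.
3. Take z-stacks spanning the monolayer. Count yeast as inside only when orthogonal views place them entirely within a cell.
4. Examine 100–200 cell-associated yeast per well, using three wells in each of three independent runs.
5. Compute 100 × inside / (inside + attached outside).

Run your proposed assay on unlabeled yeast in sister wells. Adopt it only if external yeast in coculture look bright, the populations separate, and its percentages match the stacks at both times.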